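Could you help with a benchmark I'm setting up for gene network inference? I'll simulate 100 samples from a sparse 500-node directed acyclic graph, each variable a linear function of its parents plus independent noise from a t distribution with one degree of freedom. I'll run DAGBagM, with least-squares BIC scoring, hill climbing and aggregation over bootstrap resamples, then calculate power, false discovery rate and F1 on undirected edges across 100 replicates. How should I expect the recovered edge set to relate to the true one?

Least-squares scoring often tolerates non-Gaussian noise, so non-normality alone would be a weak objection. However, a t distribution with one degree of freedom is Cauchy, with no finite mean or variance. Among 100 draws, the largest is typically around a hundred times the median magnitude and often supplies most of the sum of squares. Each regression is therefore governed by a few samples.

With 500 nodes and only 100 samples, unrelated variables must often have their largest shocks in the same sample. About 1% of the roughly 125,000 pairs will do so, giving around 1,250 coincidences, or five partners per node. Many will be strongly correlated, whereas ordinary BIC admits an edge at a correlation of only about 0.21. These false candidates rival or outnumber the true edges of a sparse graph. Meanwhile, a huge shock in a child can swamp its real parent's contribution, and shocks propagating downstream make ancestors and siblings hard to distinguish from parents.

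Aggregation will remove some errors, but any given sample appears in about 63% of bootstrap resamples. An edge supported by one extreme sample can therefore survive a majority threshold, although competition among candidate parents will eliminate some.

The recovered set should overlap the truth only partly, with many false edges, missed true edges and an F1 well below that of a matched Gaussian simulation. Exact values depend on coefficients and density. This setup is a severe stress test, so a representative benchmark should add Gaussian noise or t noise with about five degrees of freedom, while Cauchy data call for a robust score.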